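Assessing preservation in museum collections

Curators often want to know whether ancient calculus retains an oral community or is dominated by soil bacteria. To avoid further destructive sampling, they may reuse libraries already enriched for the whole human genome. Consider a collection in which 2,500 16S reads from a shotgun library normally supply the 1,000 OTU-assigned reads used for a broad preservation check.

For enriched libraries, aim for about 5,000 16S reads. Capture can cut the assignable fraction by half, so the requirement becomes target ÷ (shotgun assignment rate × 0.5). The loss can occur while the 16S share holds, human DNA remains below 1%, and human fragments lengthen. A low assigned count alone should therefore not condemn a specimen as badly preserved. Judge its phylum proportions, which generally change little. As the factor is provisional, confirm it by analyzing several libraries identically with and without enrichment.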